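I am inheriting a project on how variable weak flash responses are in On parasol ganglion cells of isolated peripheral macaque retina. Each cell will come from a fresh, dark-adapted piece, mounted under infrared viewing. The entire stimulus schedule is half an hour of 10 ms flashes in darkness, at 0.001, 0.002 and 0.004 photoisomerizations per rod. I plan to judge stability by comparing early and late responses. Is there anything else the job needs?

The customary test is to repeat a dark measurement, and its weakness appears when background light comes between the repeats. In On parasol cells of this preparation, gain in darkness is slightly below its peak, and exposure to a background closes part of the gap. A change left by light can then be mistaken for a change in the recording.

My schedule contains no background. The tissue starts fresh and receives only dim flashes, so the early and late measurements have no such exposure between them. Comparing them is the right test, and I can lay out the session in the ordinary way.

First, I'll screen each cell in darkness, looking for an average of 4–5 spikes per flash at 0.001–0.002 photoisomerizations per rod.

Second, I'll record an opening block at my three strengths, delivering one flash per second. I'll keep those strengths for the whole session. Dark responses don't grow in proportion to flash strength, so changing the flashes could change the calculated gain in a steady cell.

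Third, I'll count spikes in a fixed window after each flash and subtract the count expected from preflash firing. Dividing by flash strength gives gain. I'll keep a separate mean and spread for each strength.

Fourth, I'll treat the middle and closing blocks identically and compare them with the opening block, strength by strength. This matters for my question because a slow trend would inflate the variability I am trying to measure.

Fifth, I'll judge any difference against the scatter among trials. If a cell shifts by more than that scatter explains, I'll wait and retest, and leave it out if the shift remains.

Cells whose dark measurements agree will go straight into the variability analysis. I'll run the experiment as planned, with darkness as my reference.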